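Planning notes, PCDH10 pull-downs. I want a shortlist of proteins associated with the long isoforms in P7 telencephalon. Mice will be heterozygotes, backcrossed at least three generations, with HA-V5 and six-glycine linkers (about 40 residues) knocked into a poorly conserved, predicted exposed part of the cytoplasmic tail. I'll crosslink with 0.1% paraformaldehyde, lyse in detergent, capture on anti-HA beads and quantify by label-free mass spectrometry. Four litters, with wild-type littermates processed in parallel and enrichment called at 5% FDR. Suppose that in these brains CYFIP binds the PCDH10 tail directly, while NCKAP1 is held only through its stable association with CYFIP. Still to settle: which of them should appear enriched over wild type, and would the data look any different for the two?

Both CYFIP and NCKAP1 should be enriched over wild type, and their data should look much alike. Anti-HA beads recover whatever stays attached to tagged PCDH10, so CYFIP will bring its stable partner along, helped by the crosslinking. The tag could in principle disturb binding, but a flexible insert in a poorly conserved, exposed stretch is unlikely to disrupt the conserved interaction motif.

NCKAP1 might be recovered slightly less well, but fold enrichment also depends on background binding and peptide detection, so any gap will not reveal which protein touches the tail. List both as PCDH10-associated. Assigning direct contact would take a binding assay with purified components.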